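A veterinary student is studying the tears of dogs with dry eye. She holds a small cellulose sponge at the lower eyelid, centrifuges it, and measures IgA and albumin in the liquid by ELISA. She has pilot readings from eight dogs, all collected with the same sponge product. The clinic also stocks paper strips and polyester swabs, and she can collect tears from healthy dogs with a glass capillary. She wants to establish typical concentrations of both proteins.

Question 1: Does using one sponge product make her concentrations trustworthy?

Answer: It does not, because an absorbent can retain one protein while releasing another. In salmon mucus, for example, wipes tend to preserve specific IgM but lose complement C5, gauze does the reverse, and cotton loses both. A constant proportional loss could preserve rankings, but it would understate concentrations and hide weak samples.

Question 2: How should she measure the loss?

Answer: She should split each capillary sample into equal aliquots, placing them in filter tubes with comparable amounts of sponge, paper or polyester, plus a tube without absorbent. After spinning, she assays matched aliquots on one plate against a standard curve. For each protein, percentage recovery is 100 × absorbent concentration / control concentration.

Question 3: Which collector should she adopt?

Answer: For each protein, she needs high, consistent recovery across weak and strong samples. Preferences from fish cannot settle this for tears. If different materials win, she should collect and process them separately, after confirming that each yields enough liquid without irritating the eye.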